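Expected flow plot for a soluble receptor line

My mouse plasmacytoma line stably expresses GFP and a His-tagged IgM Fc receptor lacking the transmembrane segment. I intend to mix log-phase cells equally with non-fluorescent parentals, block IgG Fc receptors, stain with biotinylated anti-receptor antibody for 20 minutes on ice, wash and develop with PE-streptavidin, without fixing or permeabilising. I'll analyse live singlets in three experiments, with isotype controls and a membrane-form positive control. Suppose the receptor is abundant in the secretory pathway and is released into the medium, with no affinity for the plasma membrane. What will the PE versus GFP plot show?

A misleading result here would be PE staining on apparently live cells, read as membrane attachment, despite a clean isotype control and a bright positive control. Working backwards, genuine receptor would have to become accessible by some other route, which an isotype antibody would not reveal.

One route is receptor-containing apoptotic bodies sticking to intact cells. To shift a whole population, these would have to coat most cells and expose their contents to antibody. Log-phase cultures contain little such material, receptor inside sealed vesicles is hidden, and washing and singlet gating remove much of the rest. A few stray events are the likely extent of it. Debris transferred after mixing would also mark the parentals.

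Another route is antibody entering damaged cells and reaching the abundant secretory pool. Those cells could be bright, but the live gate excludes them, and brief staining on ice should damage few others. In intact cells, antibody and streptavidin cannot reach that pool, while receptor released into the medium has nothing to hold it and is washed away.

The plot should show two roughly equal populations separated along the GFP axis, with GFP-negative parentals and GFP-positive transfectants both at isotype-level PE, once GFP spillover is compensated. Both PE-positive quadrants should be essentially empty, while the membrane-form control stains clearly. This reflects the absence of surface receptor and is fully compatible with abundant synthesis and secretion.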